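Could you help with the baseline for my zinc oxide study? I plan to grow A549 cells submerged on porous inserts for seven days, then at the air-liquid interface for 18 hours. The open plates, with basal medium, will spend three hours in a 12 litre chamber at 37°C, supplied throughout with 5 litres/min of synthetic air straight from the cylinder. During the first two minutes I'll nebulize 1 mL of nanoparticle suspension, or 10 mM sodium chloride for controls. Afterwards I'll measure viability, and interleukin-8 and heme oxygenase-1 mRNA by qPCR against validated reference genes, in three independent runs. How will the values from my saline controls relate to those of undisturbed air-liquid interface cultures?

Air-liquid interface cells have only a thin fluid film and depend on humid air, while cylinder air is essentially dry. Your flow replaces the chamber volume every 2.4 minutes, so the nebulized moisture soon disappears. Over three hours, 900 litres at 37°C could carry away up to roughly 40 mL of water. The trace of salt is minor, but drying will concentrate the surface fluid, and without CO2, bicarbonate-buffered medium will turn alkaline.

Expect your saline controls to have lower viability and probably higher interleukin-8 and heme oxygenase-1 than undisturbed cultures, which could mask or distort zinc oxide effects. Humidify the air to near saturation at 37°C, add 5% CO2, and verify against incubator controls.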